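A malaria researcher would naturally assume that a mosquito with parasite cysts in its gut will become infectious. At high temperatures, however, many such infections never reach the salivary glands. Gut counts then greatly exaggerate the number of dangerous mosquitoes.

Nerve branches can mislead too. In ageing fly mutants that fly poorly, they often keep their length, or grow, while their synapses decay. Each observation certifies one requirement and leaves a further one untested. Consider a case from endocrinology.

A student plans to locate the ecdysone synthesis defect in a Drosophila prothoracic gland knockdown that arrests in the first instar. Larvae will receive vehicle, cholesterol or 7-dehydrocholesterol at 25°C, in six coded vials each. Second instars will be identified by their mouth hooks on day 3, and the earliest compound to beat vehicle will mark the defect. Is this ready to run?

Observation stops at the first sign of progress, where partial and complete successes look alike. The second instar corresponds to the gut cyst or the long branch, and later development to infectiousness or sound synapses. The plan therefore favours blaming cholesterol supply.

It needs revising. Even when many biosynthetic enzymes are reduced, either sterol brings most larvae through one molt, probably because residual enzymes make more hormone from more substrate. Add ecdysone and, if obtainable, 5β-ketodiol and 5β-ketotriol. Record all instars on day 5, and compare each precursor's third-instar fraction with that on ecdysone. Follow the cholesterol group onward, since essentially normal development suggests faulty uptake or trafficking. An abrupt improvement between successive compounds brackets the last limiting step. A steady improvement suggests a pathway-wide reduction, to be checked against ring gland transcripts.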